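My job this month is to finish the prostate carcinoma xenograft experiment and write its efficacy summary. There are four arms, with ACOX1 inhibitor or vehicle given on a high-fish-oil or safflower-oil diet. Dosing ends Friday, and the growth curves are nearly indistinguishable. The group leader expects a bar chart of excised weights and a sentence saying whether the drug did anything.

Would weighing tell me anything new? It probably shares the calipers' weakness. With fish oil, inhibiting ACOX1 may leave far fewer cancer cells in a mass of the same size, padded out by fluid, necrosis and conceivably stroma. That rests on little evidence, so I'll record those components and accept that the drug may simply have failed.

Before seeing any tissue, I'm making surviving cancer the main readout. On Friday I'll take weights before and after bisecting and draining. Each block will yield a minimum of three evenly spaced levels for pan-keratin, vimentin and nuclear staining, plus adjacent H&E.

I must resist photographing only the good-looking regions. Fragile, sparse areas may be where the drug acted, so entire sections get scored, blinded and with unchanging thresholds.

For each mouse, I'll measure the area of keratin-positive cells with intact nuclei outside necrosis, divide by total tissue area and multiply by drained weight. The total includes necrosis and stroma but omits skin and empty gaps. My summary will lead with the within-diet drug effects and their interaction on log burden, followed by the weights.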